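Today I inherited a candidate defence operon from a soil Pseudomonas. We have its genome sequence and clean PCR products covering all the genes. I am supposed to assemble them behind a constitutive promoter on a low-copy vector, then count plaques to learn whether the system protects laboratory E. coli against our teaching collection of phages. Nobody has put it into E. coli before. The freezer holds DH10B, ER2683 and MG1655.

My first decision is which cells receive the assembly. The operon will be expressed as soon as it arrives, and if it harms that host, the colonies I recover may all contain disabled versions. Moving one into an assay strain would carry the damage along, and I could wrongly report that the system does nothing. DH10B can be a bad first host for BREX, although that evidence is too narrow to predict what my operon will do.

With no proven host, I need to find one. I will divide the wild-type assembly among all three strains, transforming each directly. From each I will sequence several entire plasmids and test the clones with phages that form plaques on that strain. Protection is the titre on the matching empty-vector strain divided by the titre on the clone, measured in at least three biological replicates.

The strain with the largest fraction of intact, active clones will receive all later assemblies and hold the stocks, even if it transforms poorly. If a strain keeps giving different frameshifts or deletions, I will drop it early.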